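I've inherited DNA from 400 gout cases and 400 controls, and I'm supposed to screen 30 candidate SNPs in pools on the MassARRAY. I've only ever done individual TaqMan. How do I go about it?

Make several equal-DNA pools, compare allele frequencies from peak areas, and confirm hits individually. Price individual typing first, though. Thirty SNPs fit one or two iPLEX multiplexes, so everyone fits on three to five 384-well plates, and you could adjust for sex, BMI and ancestry.

If you do pool:

1. Send the facility your rs numbers for assay design. MassARRAY uses PCR followed by single base extension and distinguishes alleles by mass.

2. Quantify the DNA in duplicate with PicoGreen, exclude degraded samples, and normalise to 10 ng/µl.

3. Combine 5 µl per person into eight case and eight control pools of 50, matched for sex and ancestry.

4. Run four PCRs per pool at 2 µl each, mixing cases and controls on one chip. Include water blanks and about 24 individuals for calibration.

5. Export peak areas and their uncertainties, ignoring genotype calls for pools. Subtract each uncertainty from its area to trim background, set negatives to zero, and calculate A/(A + B). Keep the subtraction if homozygote clusters tighten without pools losing rare alleles.

6. Homozygotes can read far from 0 and 1, so interpolate pool frequencies between each SNP's BB, AB and AA means, taken as 0, 0.5 and 1. Add individuals if a bracketing genotype is missing.

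7. Average the replicates and compare groups with a t test across pools. An ordinary chi-square on inferred counts ignores pooling error.

8. Follow up generously, say at p below 0.1, with individual TaqMan.

Expect measurement errors of two or three percentage points, so type SNPs with minor allele frequencies under about 10% individually.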